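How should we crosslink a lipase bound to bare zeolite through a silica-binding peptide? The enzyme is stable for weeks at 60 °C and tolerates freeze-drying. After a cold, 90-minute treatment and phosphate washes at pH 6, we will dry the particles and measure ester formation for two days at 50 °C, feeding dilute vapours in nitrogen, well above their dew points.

Heat damage is the obvious worry, but you will be working below a temperature that your enzyme tolerates for weeks.

More interesting is that a reversibly attached layer will sit in a continuous stream. Such layers can be carried off, making loss look like inactivation. In aqueous use, this is why peptide-bound enzymes can need about 10% glutaraldehyde: a brief, cold 0.5% treatment leaves around half removable by an eluent.

Leaching, however, needs a liquid to dissolve the protein. Your feed cannot condense, and proteins do not evaporate. The only rinses come beforehand, and the peptide withstands those by itself.

Use the ordinary mild treatment, 0.5% glutaraldehyde for 90 minutes at 4 °C. Wash three times in your phosphate buffer, freeze-dry, and start the gas flow.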